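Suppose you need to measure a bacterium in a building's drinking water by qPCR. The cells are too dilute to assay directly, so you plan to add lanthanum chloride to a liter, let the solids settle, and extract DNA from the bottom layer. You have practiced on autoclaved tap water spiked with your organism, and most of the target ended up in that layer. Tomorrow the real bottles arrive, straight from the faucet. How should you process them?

Your practice runs cannot answer that, because lanthanum flocculation that succeeds in autoclaved water can give no enrichment at all in fresh tap water. Too little alkalinity is the likely reason, although that is unproven. You might reach for the pH meter, but adjusting between 7 and 9 does not help. What helps is bicarbonate.

So first dissolve 1.68 g of sodium bicarbonate per liter, giving 20 mM. Only then add lanthanum chloride to 0.2 mM. Mix for 20 minutes, settle for 60, draw off the upper 90%, and homogenize what remains.

How much you gain depends on the species, and the evidence is limited, so try this beforehand on spiked, non-autoclaved water, with replicates at 0, 10 and 20 mM bicarbonate. Assay both layers, multiply each concentration by its volume, and divide the target in the bottom layer by the total. You hope for more than 60%. If you find a tenth of the target in a tenth of the volume, you have concentrated nothing, however convincing the flocs look.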